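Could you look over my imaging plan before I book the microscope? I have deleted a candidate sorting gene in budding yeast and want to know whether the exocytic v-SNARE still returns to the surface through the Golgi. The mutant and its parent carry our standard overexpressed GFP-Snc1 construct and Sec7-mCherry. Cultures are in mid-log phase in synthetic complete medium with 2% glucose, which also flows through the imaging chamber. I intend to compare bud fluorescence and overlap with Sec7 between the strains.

Your reporters suit this question. They become a concern during acetate starvation, when weakly expressed GFP-Snc1 goes diffuse and falling Golgi PI4P releases some peripheral proteins. That situation calls for GFP-Snc2 and an integral membrane marker such as Drs2. Your cells are growing in glucose throughout imaging, so Snc1 remains a useful recycling reporter and Sec7 is a standard trans-Golgi network marker. Go ahead with the strains you have.

1. Bring both cultures to a similar density, and keep the medium flowing.
2. Collect whole-cell stacks in both channels with identical settings, avoiding saturation at the buds.
3. Compare cells with similar bud sizes, since polarity changes through the cell cycle.
4. Subtract background, then measure the fraction of GFP at the surface and the overlap of internal GFP with Sec7.
5. Repeat with independent cultures.

A recycling defect should shift Snc1 from the bud membrane to internal structures. If you see that shift, restore the deleted gene and check that the parental pattern returns.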